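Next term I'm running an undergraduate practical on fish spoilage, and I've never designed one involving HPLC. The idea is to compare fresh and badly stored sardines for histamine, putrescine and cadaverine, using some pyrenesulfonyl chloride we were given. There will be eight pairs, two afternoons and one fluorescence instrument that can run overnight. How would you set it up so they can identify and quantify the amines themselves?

I'd use the first afternoon for extraction and labelling, run the HPLC overnight, and spend the second on identification and calculation. Each amine takes two pyrene labels and gives excimer fluorescence, which removes much of the background. Putrescine and cadaverine give one peak each, but with this reagent histamine can give three widely separated peaks, probably isomers, whose areas must be summed.

Beforehand, freeze half a batch of very fresh sardines and leave the rest at room temperature for 24 to 48 hours. Mince and freeze in coded portions. Then rehearse these starting conditions:

• Each pair homogenises 5 g of each fish in 5% trichloroacetic acid, makes up to 50 mL and centrifuges. Add 1,7-diaminoheptane before extraction as internal standard.

• Dilute fresh extracts about tenfold and spoiled ones a hundredfold, choosing spikes that give the same final internal standard concentration as the calibrants.

• Mix 200 µL with 100 µL carbonate buffer and 400 µL of fresh 5 mM reagent in acetonitrile. Heat at 60 °C for 15 minutes, quench with proline, then filter. Check the buffered extract is around pH 9.6, since leftover acid stops labelling and the signal falls from pH 10.

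• Use a C18 column with roughly 50 to 95% acetonitrile, excitation near 350 nm and emission near 480 nm.

• Run each amine alone against a reagent blank to find all its peaks. Histamine's last can closely follow cadaverine, so adjust the gradient for resolution of at least 1.5.

Give each pair four vials: fresh, spoiled, spoiled spiked before extraction with a known amount of one amine, and one contribution to the class calibration (six mixed standards spanning about 1 to 50 µM, a blank and a check standard). Those 32 injections take about 21 hours at 40 minutes each, so schedule the afternoons at least two days apart.

Students identify peaks by sharing results to see which grow with each spike, sum histamine's areas in standards and samples, then plot area ratios and calculate mg/kg. Fish matrix can lower results despite the internal standard, so if recovery is poor, use the spikes for standard addition. They can compare histamine with the EU limits of 100 and 200 mg/kg. Fresh fish may well be below quantification.

Test the donated reagent early because moisture degrades it. Dansyl chloride, with its own wavelengths, is a dependable substitute. Dispense the corrosive acid ready diluted, handle spoiled fish in a hood, and keep your rehearsal chromatograms in case the overnight run fails.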